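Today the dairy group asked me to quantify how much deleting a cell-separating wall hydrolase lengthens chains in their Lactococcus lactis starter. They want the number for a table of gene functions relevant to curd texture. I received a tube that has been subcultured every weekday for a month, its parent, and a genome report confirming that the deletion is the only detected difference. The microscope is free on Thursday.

That tube may understate the effect. Separation mutants can become much milder in around five subcultures without any suppressor appearing in the sequence. Evidence comes from just one other species, so I need to check ours. I will remake several independent deletions, freeze them on isolation, and immediately measure growth and chain lengths, including the longest chains and clumps. Then I will subculture them and the parent to match the tube's history and compare early and late stocks side by side. If chains shorten, the table gets both results with passage numbers, and the earliest stands as the gene's effect.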